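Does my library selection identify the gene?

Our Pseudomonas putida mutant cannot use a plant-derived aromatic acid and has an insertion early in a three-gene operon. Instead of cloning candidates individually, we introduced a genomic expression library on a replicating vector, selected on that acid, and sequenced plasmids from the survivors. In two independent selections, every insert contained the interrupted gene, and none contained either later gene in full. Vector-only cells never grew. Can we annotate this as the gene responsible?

Hold off until you have examined the survivors' chromosomes. Your winning inserts encode the missing protein, but they also provide sequence for recombination at the damaged locus. A crossover past the insertion can connect the vector promoter to later genes that had been silenced, and two crossovers can erase the insertion. Selection could favour those events every time, while vector-only cells have no comparable route. Free plasmid can persist alongside an integrated copy, so your sequencing doesn't settle it.

Run RT-qPCR on both later genes in wild type, mutant, vector-only cells and several survivors, using the cultures whose growth you score. Then do vector-to-chromosome junction PCR for integration, plus PCR from outside the insert's boundaries for repair. There is too little evidence to predict how often either happens at your locus.

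Survivors that grow with both genes still silent show that the supplied gene is enough for rescue. If expression has returned, you have only identified the operon. Try giving the original mutant just the two later genes, confirm that they are expressed, and see whether it grows.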